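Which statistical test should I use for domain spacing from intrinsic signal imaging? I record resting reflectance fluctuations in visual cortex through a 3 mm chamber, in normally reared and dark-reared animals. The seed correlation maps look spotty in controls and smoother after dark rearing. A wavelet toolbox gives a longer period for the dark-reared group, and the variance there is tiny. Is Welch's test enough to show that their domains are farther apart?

Welch's test could be highly significant even if the dark-reared maps contain no domains. The toolbox must return some period, and a smooth map cut off at the chamber boundary offers it an edge to fit. Your tiny variance may reflect using the same chamber every time.

Make a dummy map for each animal with a constant value throughout its actual analysis mask. Run it with unchanged filters, seeds and wavelet settings. If the toolbox centers maps on zero, use a smooth, nonperiodic decay with matched noise instead. Then do a paired test of real versus dummy periods within each rearing group, reporting both and the confidence interval of the difference.

Also check that broadly filtered maps have repeating patches, with correlation dipping and rebounding over distance, and that control maps keep their spacing under the dark-reared masks.

Use Welch's test if both groups show patches and differ from their dummies. If one fails, write that its spacing could not be established from resting signals. That leaves open whether domains exist.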